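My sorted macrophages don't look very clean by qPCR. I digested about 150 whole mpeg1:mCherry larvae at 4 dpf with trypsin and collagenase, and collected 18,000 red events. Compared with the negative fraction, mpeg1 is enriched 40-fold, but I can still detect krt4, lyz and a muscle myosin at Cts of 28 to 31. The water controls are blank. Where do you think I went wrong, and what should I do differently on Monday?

You may not have gone wrong at all. A 40-fold enrichment suggests the sort worked, and Cts of 28 to 31 for such abundant transcripts can reflect very little contamination. Before Monday, normalise each marker to your reference gene and compare it with the negative fraction. If krt4 and myosin are depleted tenfold or more, the sample is probably fine for most qPCR purposes. Some lyz is expected, since early macrophages can express a little.

If they aren't well depleted, I'd tackle these in order:

- RNA and debris from damaged cells travel in the sorted droplets. Digest only until the larvae disperse, stop with serum, pass through a 40 µm strainer and wash twice in cold PBS with 2% serum, spinning at about 300 g for five minutes.
- Doublets and dead cells carry other tissues through the gate. Use singlet gates, DAPI exclusion and purity mode, with a 100 µm nozzle and a low event rate.
- Autofluorescent cells can pass as dim red ones. Set the gate using non-transgenic siblings, plot mCherry against a green channel and exclude the diagonal. Your 120 events per larva is plausible, but I'd trade some yield for a tighter gate.

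The quickest way to distinguish these is to sort a few hundred cells onto a slide. Single red cells in over 90% of cases point to background RNA, attached unlabelled cells indicate doublets, and free unlabelled cells suggest a loose gate. Collect the rest straight into lysis buffer, treat with DNase and include a no-RT control, because blank water wells don't exclude genomic DNA. You can run that control now if you have RNA left.

If lyz is enriched, check mpx too. The gl23 mpeg1:mCherry line can label some neutrophils, so even a clean red sort may include them. Should both be high, crossing to mpx:GFP and collecting only the GFP-negative red cells will let you gate neutrophils out. For persistent skin or muscle contamination, sort twice, starting with about 300 larvae because you may lose half the cells.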